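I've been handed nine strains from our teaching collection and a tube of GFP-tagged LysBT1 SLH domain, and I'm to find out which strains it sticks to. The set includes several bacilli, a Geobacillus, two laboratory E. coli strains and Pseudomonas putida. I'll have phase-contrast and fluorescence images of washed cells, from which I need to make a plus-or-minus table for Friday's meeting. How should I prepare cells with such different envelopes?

The natural first move is to put 10 mM EDTA in every tube to even out access to the wall. That could cost me positives. E. coli BL21(DE3) and G. stearothermophilus label with this probe when untreated and fail to label in that much EDTA.

So I'll halve all nine washed, exponential-phase cultures. Both halves get 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, for an hour at 37°C, and only one gets 10 mM EDTA. After two washes I'll image at equal exposure, with GFP alone and the native host as controls. Labeling in either half earns a plus, with the condition noted. A minus needs two dark halves and a labeled host.

Is this certain to work? For those two known strains, yes, untreated cells recover the labeling. I can't promise extra positives among the rest, since the loss isn't universal, but each pair will show whether EDTA is hiding anything. A plus won't prove specificity by itself. I'm setting up eighteen sample tubes, plus controls.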